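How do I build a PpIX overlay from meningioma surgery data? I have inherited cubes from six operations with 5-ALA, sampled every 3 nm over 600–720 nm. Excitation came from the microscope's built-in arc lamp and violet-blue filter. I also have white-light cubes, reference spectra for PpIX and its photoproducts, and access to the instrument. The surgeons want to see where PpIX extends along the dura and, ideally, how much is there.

Spectra taken under a filtered lamp contain two backgrounds with opposing slopes. Tissue autofluorescence drops with wavelength, while reflected light that slipped through the excitation filter increases. The second can be larger, even in properly calibrated data.

That makes a non-increasing baseline a poor default. The unexplained rise ends up in your residuals and amplitudes, widening the intervals. It probably also suppresses faint PpIX, whose main peak is in the shorter half of the window. That bias is reasoned rather than measured, so gauge it by adding known PpIX signals to blank spectra and refitting.

First, build a matrix A whose columns are PpIX, the photoproducts, a constant, and (λ − 660)/60. Solve by bounded least squares, with zero lower bounds on the fluorophores and **no bounds on the last two columns**. Passing this matrix straight to a nonnegative solver would restrict the slope too.

Second, plot residuals for normal tissue, specular spots and PpIX-free phantoms. Keep the straight line unless systematic structure calls for curvature or a measured leak spectrum.

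Third, calculate s²(AᵀA)⁻¹, where s² is residual variance. The square root of the PpIX diagonal entry, times the two-sided 99.99% t value, gives h. For PpIX amplitude a, use max(0, 1 − h/a) as opacity, with zero for a = 0. Skip fixed concentration thresholds, since heavy blood content can worsen the detection limit more than tenfold.

Fourth, get quantities by dividing fluorescence by Rx·Rm^p. These are the calibrated reflectances at 465–485 and 625–645 nm, respectively. Establish the exponent, correction limits and scale using phantoms with realistic absorption and scattering. Be wary under roughly 1% blood.

Finally, verify against a contact probe and against dilutions with matched blanks, requiring contrast-to-noise above three. Support for this procedure is still narrow, and its accuracy against histology is unestablished.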